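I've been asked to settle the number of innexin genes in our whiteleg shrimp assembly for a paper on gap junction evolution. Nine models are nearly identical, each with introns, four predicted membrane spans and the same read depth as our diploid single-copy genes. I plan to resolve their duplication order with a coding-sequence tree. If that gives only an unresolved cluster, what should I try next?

Uncollapsed haplotypes should have roughly half depth, so they are a poor explanation here. What bothers me is that I'm treating the gene as the thing that was copied, without having seen where the copying stops. Cargo on a recently multiplied element will be both numerous and uniform, and a better tree won't reveal the vehicle.

This species has a large endogenous nimavirus that carries intron-containing innexins. My nine could be one viral gene, nine times over, with normal depth because every copy exists. I would then be crediting the shrimp with duplications it never made.

So I'll find the repeated unit before counting. I'll compare the loci with known endogenous virus sequences and align their flanks. If the match continues through adjacent genes, I'll extend a consensus to its ends and look for viral polymerase, capsid and envelope genes. Nonoverlapping matched length across the assembly, divided by consensus length, will give a copy number to set against nine. Models confirmed inside a virus get their own table, ambiguous fragments stay unresolved, and only the rest enter my duplication analysis.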